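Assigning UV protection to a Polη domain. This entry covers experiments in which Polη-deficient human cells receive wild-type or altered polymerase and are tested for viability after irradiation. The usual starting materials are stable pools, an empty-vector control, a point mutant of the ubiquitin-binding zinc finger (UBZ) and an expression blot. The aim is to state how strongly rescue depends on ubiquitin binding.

A mutated UBZ can impair chromatin accumulation and survival more than a missing one, so point mutants alone may overstate the requirement.

1. Include nuclear-targeted residues 1–511 to remove the domain outright.
2. Blot chromatin fractions with and without UV, because total expression hides depletion.
3. Disable all PCNA-binding boxes in full-length and truncated proteins, then compare rescue to expose redundancy.
4. If the point mutant is depleted and rescues worse, compare the truncation with a full-length PIP2 mutant, since both lack that box. Other deleted sites make this estimate approximate.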